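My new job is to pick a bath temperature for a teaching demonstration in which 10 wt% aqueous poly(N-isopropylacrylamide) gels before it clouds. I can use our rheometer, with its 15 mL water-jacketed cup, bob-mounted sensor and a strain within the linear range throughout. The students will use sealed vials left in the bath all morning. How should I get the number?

Breaking the young network would be the obvious fear, but the linear strain rules that out. What bothers me is carrying a reading from a warming apparatus over to a steady one. While things warm, a thermometer can be ahead of its sample or behind it, and that difference disappears at rest.

My sensor gets its heat through the liquid, so it could plausibly be behind. A quick scan would then give too cool a setting, and the students would get runny vials. Other people's results are mixed, so I need to find the direction here.

I'll scan fresh portions at four rates spanning 0.2–2 °C/min, check the liquid with a thermocouple, and trust only the slow runs that agree. Even their G′ upturn may be a pre-gel state, 1–3 °C short of gelation. I'll therefore run isothermal frequency sweeps above it, find where tan δ is flat, and set the bath a few degrees beyond that but below clouding, trying a vial first because the gel is very soft and may still flow.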